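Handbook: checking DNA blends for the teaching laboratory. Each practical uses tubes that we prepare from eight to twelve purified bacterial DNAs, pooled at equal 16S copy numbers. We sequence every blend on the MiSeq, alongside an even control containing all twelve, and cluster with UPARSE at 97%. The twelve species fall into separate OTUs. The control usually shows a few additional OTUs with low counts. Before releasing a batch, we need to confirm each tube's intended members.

A raw OTU count would mistake trace artefacts for ingredients and could fail a good tube. Setting a cutoff from the control solves this. That practice causes trouble in natural communities, whose rare members vanish along with the noise. These blends contain at most twelve equally pooled DNAs and closely resemble the control, so calibrate on it as usual.

1. Remove PhiX and other non-16S reads before clustering and chimera checking, so they cannot be counted as members.

2. Confirm all twelve species in the control, because a missing member makes it unfit for calibration.

3. Express counts as fractions of each library, so that depth differences do not shift the threshold.

4. Raise the cutoff until only the twelve expected OTUs remain in the control. Check that it sits well below the weakest member, since amplification is never perfectly even.

5. Apply it to every blend. No intended ingredient is rare, so all should survive.

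6. Match the retained identities to each recipe, because a correct count can conceal a swapped stock. Release the tubes that agree.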